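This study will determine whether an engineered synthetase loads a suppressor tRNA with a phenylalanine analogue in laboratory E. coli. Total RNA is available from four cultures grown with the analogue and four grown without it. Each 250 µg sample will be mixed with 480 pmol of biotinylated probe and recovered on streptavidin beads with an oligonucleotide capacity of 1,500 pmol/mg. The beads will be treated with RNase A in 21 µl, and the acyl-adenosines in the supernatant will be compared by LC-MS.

Every sample will receive 0.4 mg of beads, from 1.25 × 480 pmol ÷ 1,500 pmol/mg. No further margin will be added, because an oversized pellet in so little liquid can forfeit most of the product and hide real acylation. A faint analogue peak will be addressed by increasing RNA equally in both groups.

Since this sizing rule has narrow support, one preparation will first be assayed in triplicate at 0.2, 0.4 and 0.8 mg. The least mass giving near-maximal, volume-corrected signal will become the final setting.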